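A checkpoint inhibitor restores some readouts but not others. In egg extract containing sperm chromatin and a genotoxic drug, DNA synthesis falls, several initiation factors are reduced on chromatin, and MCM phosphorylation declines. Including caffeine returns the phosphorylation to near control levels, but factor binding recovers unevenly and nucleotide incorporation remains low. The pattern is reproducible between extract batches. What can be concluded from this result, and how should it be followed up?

The fall in MCM phosphorylation is caffeine sensitive, consistent with ATR or ATM control, but reversing it is not sufficient to restore replication. The likeliest explanation is that the drug both activates a checkpoint and physically obstructs forks, so caffeine releases origins that then make little DNA. Incomplete checkpoint inhibition is the next possibility, followed by a caffeine-insensitive block to initiation.

I would first separate initiation from elongation by running radiolabelled nascent strands on an alkaline gel at 30, 60 and 90 minutes. Compare vehicle, caffeine, drug and drug plus caffeine. Abundant short strands with caffeine indicate restored firing with blocked forks, and a lower drug dose should then allow better rescue. Few strands of normal length suggest that initiation remains inhibited. DNA combing can settle an ambiguous result.

Alongside this, blot for phospho-Chk1. If it persists in 5 mM caffeine, inhibition is incomplete. Either way, confirm with selective ATR and ATM inhibitors, separately and together, because caffeine has other targets.

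Interpret the uneven binding by step, normalising to histone H3. Low MCM suggests defective licensing, which you can test by adding the drug after licensing is complete. Normal MCM with low Cdc45 suggests failed activation or replisome loss. Check nuclear assembly too, since poor import prevents replication regardless of checkpoint activity.

If the drug is etoposide, adding it with the sperm can trap topoisomerase II on decondensing chromatin, stunt nuclei and lower Cdc7 binding even with caffeine. The phosphorylation drop may then need both this loss and the checkpoint, since Cdc7 is normally in excess. This varies between labs, so compare Cdc7 binding and MCM phosphorylation after addition at 0 and 30 minutes.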